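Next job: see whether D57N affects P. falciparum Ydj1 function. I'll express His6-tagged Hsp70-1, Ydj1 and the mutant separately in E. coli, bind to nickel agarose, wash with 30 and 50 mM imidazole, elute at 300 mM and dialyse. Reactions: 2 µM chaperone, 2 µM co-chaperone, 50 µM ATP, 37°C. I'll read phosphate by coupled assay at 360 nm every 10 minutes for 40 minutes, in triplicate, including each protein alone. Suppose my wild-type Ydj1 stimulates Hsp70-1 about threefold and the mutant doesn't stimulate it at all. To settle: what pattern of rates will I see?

An Hsp70-1 molecule leaves dialysis, meets ATP and begins cycling slowly. Wild-type Ydj1 speeds its hydrolysis step, whereas the mutant leaves it at its basal pace.

Some bacterial DnaK may have travelled with it, since DnaK binds exposed protein segments and can survive imidazole washes. At a rough 1–2% contamination, however, it would need to cycle tens of times faster than Hsp70-1 to rival it. That is implausible for basal activity, and J-protein stimulation of such a trace should add only modestly. DnaK accompanying either Ydj1 preparation would show in the co-chaperone-alone reactions.

Each Hsp70-1 molecule also has only 25 ATP molecules available. At a rough basal turnover of 0.05–0.2 per minute, it would release 4–16 µM phosphate in 40 minutes, and the stimulated reaction nominally 12–48 µM. Towards the upper end, ATP depletion and accumulating ADP would flatten the wild-type curve and shrink the endpoint ratio, though the early slope would still show stimulation.

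The expected rates are therefore about 1 for Hsp70-1 alone, 3 with wild-type Ydj1 and 1 with D57N, with both co-chaperones alone near background. These should be taken from the initial linear portion after subtracting the co-chaperone-alone rates, with earlier readings if the wild-type trace bends.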